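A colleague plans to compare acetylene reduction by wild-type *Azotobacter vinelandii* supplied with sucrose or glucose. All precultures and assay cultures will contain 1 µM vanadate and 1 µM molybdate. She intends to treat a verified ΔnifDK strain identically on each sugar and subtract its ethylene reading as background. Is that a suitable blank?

It is. A deletion control does fail after prolonged Mo starvation with vanadate, when a strain lacking Vnf and Anf makes about as much ethylene and ethane as its parent. Her cultures, however, have 1 µM molybdate throughout. That represses the alternative nitrogenases, and her control has no NifDK, so it makes no detectable ethylene. She should go ahead as planned, subtracting the matching ΔnifDK reading from each wild-type reading, dividing by incubation time and biomass, and comparing the two sugars.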